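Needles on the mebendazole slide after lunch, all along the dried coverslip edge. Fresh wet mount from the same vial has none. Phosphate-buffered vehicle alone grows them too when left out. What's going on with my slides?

The needles are almost certainly phosphate buffer salts crystallising as water evaporates at the coverslip edge. The vehicle grows them without any drug present, and the fresh mount is clear, so nothing here suggests a problem in your mebendazole vial.

Read and photograph mounts within a few minutes of making them, keeping to the middle of the coverslip. If a slide has to wait, seal the edges with petroleum jelly or keep it in a covered dish with damp tissue. For confirmation, touch a drop of water to the dried edge: buffer salts will dissolve quickly, whereas mebendazole will stay. Needles would only need following up if they appeared in a fresh, fully wet mount.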